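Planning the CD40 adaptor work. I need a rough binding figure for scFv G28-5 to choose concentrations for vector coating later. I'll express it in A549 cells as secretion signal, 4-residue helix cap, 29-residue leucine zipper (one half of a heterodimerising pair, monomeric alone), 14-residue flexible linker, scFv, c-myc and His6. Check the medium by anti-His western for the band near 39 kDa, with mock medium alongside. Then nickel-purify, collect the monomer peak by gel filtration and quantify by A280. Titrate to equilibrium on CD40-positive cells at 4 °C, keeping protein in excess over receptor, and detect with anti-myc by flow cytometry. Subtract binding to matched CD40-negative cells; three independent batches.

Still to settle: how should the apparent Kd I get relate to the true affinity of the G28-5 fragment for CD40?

If I imagine getting a misleading Kd despite a clean western, a monomer peak and a blank negative line, my first suspect is protein that looks intact but binds poorly. The zipper could disturb folding or obstruct the binding site, since the variable domain's N-terminus lies fairly near it. However, fourteen flexible residues provide ample clearance, scFvs commonly tolerate such fusions, and secretion and gel filtration select against gross misfolding. A tenfold error from inactive protein would require 90% of that monomer to be inactive, which I think unlikely.

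Next I wonder about hidden avidity. The zipper is monomeric without its partner, and gel filtration removes scFv dimers, which are unlikely to re-form substantially in fresh, cold, dilute material. Anti-myc is bivalent, but added after free adaptor is washed away, it mainly helps retain what has already bound.

That leaves dissociation during washing and staining, which my controls wouldn't reveal. Losing the same fraction at every concentration lowers the plateau without moving the midpoint, though. With quick, cold, uniform handling, I'd expect only a modest distortion. Equilibrium, excess ligand and suppressed internalisation cover the other main sources of error.

I therefore expect the apparent Kd to approximate the true monovalent affinity of the G28-5 fragment for cell-surface CD40 at 4 °C, roughly within two- or threefold. That is adequate for choosing concentrations, with about ten times Kd giving 90% receptor occupancy. Affinity may differ at 37 °C, and loading the vector itself will depend on zipper pairing and the number of sites available.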